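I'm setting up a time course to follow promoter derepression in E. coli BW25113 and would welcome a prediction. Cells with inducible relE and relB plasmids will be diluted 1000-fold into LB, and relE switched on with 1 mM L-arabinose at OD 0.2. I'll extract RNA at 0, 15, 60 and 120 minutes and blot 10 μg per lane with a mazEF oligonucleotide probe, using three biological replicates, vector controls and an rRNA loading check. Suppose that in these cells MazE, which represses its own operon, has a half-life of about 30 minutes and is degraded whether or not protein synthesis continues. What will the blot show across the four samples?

The key detail is that MazE continues to be degraded when it can no longer be replaced. RelE cleaves mRNA in translating ribosomes and, with relB left uninduced, should sharply reduce protein synthesis within minutes. Assuming a prompt, nearly complete block, a 30-minute half-life leaves roughly 70% of the MazE at 15 minutes, 25% at 60 minutes and 6% at 120 minutes. Transcription can continue, so the mazEF promoter will progressively escape repression, and the new message cannot efficiently replenish its repressor.

Plasmid expression will supply far more free RelE than the chromosome normally does. That would matter if you claimed that native RelE activates mazEF during natural stress. Your prediction concerns the induced cells themselves, however, and strong translation inhibition is exactly the condition that produces derepression in them.

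Expect a faint signal at time zero, little change or a modest rise at 15 minutes, a clear increase at 60 minutes, and a high signal at 120 minutes, possibly levelling off as the promoter becomes fully active. RelE and newly freed MazF can cut the message, so some signal may appear as shorter bands or a smear, and the fold increases need not mirror MazE loss exactly. The vector controls should remain comparatively faint while mazEF RNA accumulates in the induced cultures.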